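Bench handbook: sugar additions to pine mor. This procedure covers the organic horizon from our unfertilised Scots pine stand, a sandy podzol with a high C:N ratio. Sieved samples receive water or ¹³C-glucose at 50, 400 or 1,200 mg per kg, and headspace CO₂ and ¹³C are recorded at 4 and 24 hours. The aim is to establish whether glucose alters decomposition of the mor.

This material is poor in nitrogen, and glucose supplies none. Its microbes may therefore respire the sugar while digesting mor for nitrogen, making CO₂ a misleading guide.

1. Match each gas jar with three extraction jars of identical treatment and moisture, so both fluxes can be compared.
2. Mix 99 atom% ¹⁵NH₄Cl into the extraction jars at about 3 mg N per kg. Larger additions can weaken the response.
3. Extract with 1 M KCl at 0, 4 and 24 hours. Longer runs risk recycling the label.
4. Diffuse with MgO onto acid traps for about three days. Measure both ammonium-N (M) and ¹⁵N atom% excess (E), because uptake masks production.
5. Compute gross mineralisation as [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ), using (M/t) × ln(E₀/Eₜ) for a steady pool. Compare intervals, since constant rates are assumed.
6. Subtract controls from this rate and from native CO₂. Record rising mineralisation with falling respiration as decoupling, never as slowed decomposition.

The supporting evidence is limited, so check across our doses. Microbial turnover can also supply ammonium, leaving faster decomposition unproven.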